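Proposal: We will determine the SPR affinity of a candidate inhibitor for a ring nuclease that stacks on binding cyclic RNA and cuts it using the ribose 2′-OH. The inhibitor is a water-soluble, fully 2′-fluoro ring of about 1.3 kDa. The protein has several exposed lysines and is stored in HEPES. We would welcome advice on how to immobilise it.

Review: With an enzyme on the chip, I first ask whether bound material has more than one way out, since a fitted off-rate absorbs them all. Closely packed ring nuclease subunits can probably assemble and cleave their natural ligand, whose departing fragments make binding look much too weak.

That requires a ligand the enzyme can cut. Yours has fluorine in place of every attacking hydroxyl, and its own affinity is what you want. Its departure therefore reflects release of intact inhibitor.

Use ordinary amine coupling, loading enough protein to see a ligand of this size. Run a concentration series with the customary reference channel and buffer blanks, inspect the 1:1 fit, and report the inhibitor's KD.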